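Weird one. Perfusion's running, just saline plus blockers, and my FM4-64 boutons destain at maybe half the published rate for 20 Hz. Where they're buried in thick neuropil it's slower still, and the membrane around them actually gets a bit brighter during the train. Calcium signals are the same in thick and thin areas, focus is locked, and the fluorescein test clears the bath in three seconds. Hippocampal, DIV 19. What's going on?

My best bet is that the vesicles are releasing normally, but the dye isn't getting away. FM4-64 leaves membranes slowly, so it can linger after fusion or partition into neighbouring membranes and be taken back up. That explains both the brightening surround and the slower decay in thick neuropil, and losing only half the dye per fusion would roughly halve your rate. Flow removes only dissolved dye, and fluorescein barely binds membranes, so your test only shows that the bath exchanges quickly.

I would work through it in this order.

1. Keep a scavenger flowing with your blockers throughout the baseline and train. Start with about 1 mM ADVASEP-7 or Captisol. The benefit varies between labs, so compare with sister coverslips without it. If trapping is the cause, the brightening should shrink and the thick regions should speed up most.

2. Reduce leftover surface dye, which adds background and can be endocytosed during stimulation. After loading, wash for about ten minutes in low calcium saline, including a minute or two of 1 mM ADVASEP-7. This alone cannot clear dye exposed later.

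3. Check your background subtraction. A fixed background leaves the recaptured dye in your bouton signal, while a brightening annulus can exaggerate destaining. Plot bouton and surround separately, using tight ROIs.

4. Compare with FM2-10, also in scavenger. It leaves membranes faster but needs different filters and a higher concentration. If it still destains faster, improve clearance before reading your rates as exocytosis.

You can check for trapping today with existing movies. Measure a small ROI and progressively larger ones around the same bouton. If the centre dims while the total over the larger area changes much less, the dye is moving locally. Isolated boutons on thin axons should come closest to the true rate, though even they can underestimate it.

If the scavenger removes the brightening but everything is still uniformly slow, compare your temperature, calcium concentration and loading protocol with the paper's. Room temperature versus near physiological temperature can make a substantial difference, and published rates also depend on the dye and any scavenger used.

Should thick regions remain troublesome, use sparser cultures or switch to FM2-10. SypHy or vGlut1-pHluorin avoids dye clearance altogether, with bafilomycin added to isolate exocytosis.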